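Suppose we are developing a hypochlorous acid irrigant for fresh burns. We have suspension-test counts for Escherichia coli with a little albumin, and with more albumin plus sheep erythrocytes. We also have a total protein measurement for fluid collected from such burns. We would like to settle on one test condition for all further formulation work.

Killing depends on chlorine remaining over time. Chlorine loss depends on each organic component's concentration multiplied by its reactivity, so equal protein totals need not give equal killing. Low albumin consumes too little, while adding erythrocytes can consume too much. What both probably lack is exudate's peptides.

It follows that we should supply them. Combine one part bacteria in 20 g/L peptone broth (casein to soy, 3:1), one part 3 g/L albumin and, two minutes later, eight parts irrigant. The resulting 2 g/L peptone and 0.3 g/L albumin provisionally represent tenfold-diluted acute exudate, which is worth testing alongside.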